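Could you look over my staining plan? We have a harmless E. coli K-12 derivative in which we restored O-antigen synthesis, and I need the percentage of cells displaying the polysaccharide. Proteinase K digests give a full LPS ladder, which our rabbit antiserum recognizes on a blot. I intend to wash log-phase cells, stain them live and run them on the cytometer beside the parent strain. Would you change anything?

Go ahead with live staining. It becomes unreliable when a deep-rough strain carries an amino-bearing polysaccharide only as loose capsule, which probably washes away unless the cells first go into dilute formalin. Your reactive ladder shows that the polymer is joined to LPS, so it is anchored in the outer membrane and will stay through the washes.

Titrate the serum, stain in the cold, wash, and add fluorescent secondary antibody. Include a secondary-only tube, set the gate on the identically stained parent, and report the percentage of cells above it.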